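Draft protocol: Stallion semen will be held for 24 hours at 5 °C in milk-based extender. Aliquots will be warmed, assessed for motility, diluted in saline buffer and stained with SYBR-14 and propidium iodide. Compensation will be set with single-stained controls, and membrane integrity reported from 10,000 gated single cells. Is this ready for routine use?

Comments: Spillover between dyes is the obvious concern, but the single-stained controls cover it.

The gate excludes some material before a claim is made about all of it, which misleads if exclusion follows the trait measured. Genome filters do this when they drop poorly read sites, which are disproportionately variable, and so understate diversity. With sperm, it happens in capacitating medium, where motile cells agglutinate and leave too many dead ones among the singles.

That requires agglutination. These sperm are held in milk-based extender and never undergo a capacitating incubation, so ordinary live staining is appropriate. Run it as drafted:

1. Warm the aliquot and record motility.
2. Dilute and stain the unfixed cells.
3. Set compensation, acquire single cells and report percent intact.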